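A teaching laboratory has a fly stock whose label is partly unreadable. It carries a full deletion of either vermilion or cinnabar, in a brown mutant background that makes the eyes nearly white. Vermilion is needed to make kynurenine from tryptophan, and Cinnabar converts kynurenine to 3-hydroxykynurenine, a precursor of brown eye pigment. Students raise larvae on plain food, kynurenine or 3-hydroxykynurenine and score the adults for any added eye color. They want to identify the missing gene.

**1. When can a modest response to a fed precursor point to the wrong step?**

It can do so when the impaired enzymes retain activity, because more substrate then yields more product without bypassing anything. For example, cholesterol can bring larvae with broadly reduced ecdysone synthesis through a single molt. Such cases require a more demanding endpoint and a comparison of each precursor with the pathway's product.

**2. Does that concern affect the scoring of this stock?**

It does not. Whichever gene is affected has been deleted, so its enzyme is absent. Supplying more material ahead of the missing reaction should yield no pigment. Even a modest but clear gain over plain food therefore shows that the compound enters after the block.

**3. How should the students identify the gene?**

They should compare adults of the same age with the plain food group, using the planned yes-or-no score. Color on both supplements identifies vermilion. Color on 3-hydroxykynurenine alone identifies cinnabar. If neither works, they should check the dose and freshness of the compounds.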